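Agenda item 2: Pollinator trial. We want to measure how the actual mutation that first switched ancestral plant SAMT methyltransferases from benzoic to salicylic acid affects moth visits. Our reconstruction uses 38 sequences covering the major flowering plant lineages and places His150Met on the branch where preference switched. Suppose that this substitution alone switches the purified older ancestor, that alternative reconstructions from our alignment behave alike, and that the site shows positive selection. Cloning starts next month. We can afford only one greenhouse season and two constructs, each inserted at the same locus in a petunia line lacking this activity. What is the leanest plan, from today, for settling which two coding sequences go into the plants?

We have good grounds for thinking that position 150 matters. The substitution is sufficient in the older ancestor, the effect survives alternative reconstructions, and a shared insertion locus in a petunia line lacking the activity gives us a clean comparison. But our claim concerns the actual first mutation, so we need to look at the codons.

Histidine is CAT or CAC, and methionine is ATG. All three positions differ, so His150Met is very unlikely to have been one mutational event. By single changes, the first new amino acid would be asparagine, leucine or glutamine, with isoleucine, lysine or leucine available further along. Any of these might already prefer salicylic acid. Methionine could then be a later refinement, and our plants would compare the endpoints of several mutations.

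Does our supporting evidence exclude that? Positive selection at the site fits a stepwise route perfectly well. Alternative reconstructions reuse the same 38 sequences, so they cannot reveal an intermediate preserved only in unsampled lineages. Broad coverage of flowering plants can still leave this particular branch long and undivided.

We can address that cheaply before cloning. All along, though, we have assumed that position 150 changed on this branch at all. Could the same thin sampling have put it there by mistake? If several descendant lineages reached methionine independently, and we missed their relatives that kept histidine, our reconstruction could read those gains as one ancient event. Methionine would pass the enzyme test regardless, and repeated gains could also give a selection signal. The original switch might then belong to a different site. Needing three nucleotide changes is a reason to question the placement, although it does not disprove it. Sampling within lineages would show whether methionine is confined to separate younger clades, and would also turn up any surviving intermediates.

We should spend this month adding every usable public homolog, particularly from early-branching species, and re-estimating the tree and both ancestors. We then assay the substitutions that remain on the branch, at whatever site. The plants should receive the revised older ancestor and the mutant with both a supported placement and a measured switch. Until then, His150Met is sufficient but at risk of being misdated.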